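Keep the tail anchor in yeast two-hybrid tests

Tail-anchored proteins have a cytosolic body and a single membrane helix near the C-terminus. Because GAL4 two-hybrid reporters are nuclear, the usual approach is to remove that helix and clone the soluble part. This can erase real interactions.

The lettuce ER transcription factor LsNAC069 binds several tail-anchored oomycete effectors in ordinary GAL4 two-hybrid with both partners' anchors intact. The signal survives removal of its large conserved N-terminal domain, but disappears when its last 30 or so residues, including the helix, are also removed. Interactions confirmed in plant cells need the anchor region there too. The soluble fragment misses them entirely, so take notice whenever your cloning plan drops a predicted C-terminal helix.

A likely explanation is that the anchor region forms the binding site or brings the partners together at a membrane. Alternatively, part of the signal could reflect loosely specific association between helices. How anchored fusions reach the reporters is unknown, although insertion into the inner nuclear membrane is one possibility.

Keep the anchor on the prey, and test an anchor deletion alongside it. A workable design uses full-length bait and prey through their native stop codons, minus any cleavable signal peptide, with the GAL4 domains at the N-terminus. End the matching deletion just before the helix. Score both histidine and adenine selection, include empty-vector and unrelated-protein controls, and blot for expression. If the deletion is expressed but only the anchored prey gives growth, the signal needs the anchor region.

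Anchored constructs are selective, but imperfectly so. A prey trimmed from the N-terminus can gain a partner that the full-length protein rejects, and not every yeast positive is confirmed in plant cells. Co-localization and reciprocal co-immunoprecipitation, with N-terminal tags and an anchorless control, are a workable way to confirm hits.

Several related transcription factors from potato and Arabidopsis also give signals with their anchors intact, although some close relatives interact poorly. The need for the anchor region is established for the lettuce protein. Other tail-anchored proteins may share it, so do not assume that trimming them is safe. For those, compare anchored and anchorless versions before committing to a screen, with the intact protein as your first choice. If neither gives a signal, try an anchorless partner or split-ubiquitin.

Clone the anchored protein first, and never rule out a partner on the soluble fragment alone.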